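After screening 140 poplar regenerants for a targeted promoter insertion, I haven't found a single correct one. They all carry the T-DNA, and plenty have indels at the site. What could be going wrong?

Most likely nothing is broken, and homologous repair is simply too rare. The indels show that Cas9 and the guide work, but poplar repairs mostly by end joining, and precise insertion from an ordinary T-DNA donor is often below 1%. At a true rate of 0.5%, you'd find nothing in 140 plants about half the time. Selecting for the T-DNA doesn't enrich for targeting.

Next comes donor design. Check that the guide can't cut within the arms or the finished allele, and disrupt the site if it can. The cut should ideally be within 10 to 20 bp of the insertion point, with arms of roughly 500 to 1,000 bp. Match these to your own clone's sequence, because poplar haplotypes, especially in hybrids, can differ considerably from the reference.

Your screen could also be missing events. PCR across the site favours the short, unmodified allele, particularly in chimeric plants. Before rebuilding, test both junctions separately, each with one primer outside the arm and one in the new promoter. Use a mock junction template diluted into genomic DNA as a positive control, and sequence any products. Single junctions suggest one-sided repair, faint bands at both suggest chimerism or PCR artefacts, and insertions with indels at the guide site suggest recutting. A confirmed chimera is worth regenerating again. If everything is negative and the design is sound, frequency is your problem.

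For the next round, I'd flank the donor with guide sites to release it, or put it on a geminiviral replicon, bearing in mind that replicons can hamper regeneration. Compare designs by junction PCR in pooled callus after three or four weeks, and regenerate from positive material. Start from unedited plants, since the indels will have destroyed many target sites.

If that fails, design a marker that is expressed only after correct insertion and can be excised later. If you only need altered expression, a conventional promoter-gene fusion or CRISPR activation will be much quicker.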